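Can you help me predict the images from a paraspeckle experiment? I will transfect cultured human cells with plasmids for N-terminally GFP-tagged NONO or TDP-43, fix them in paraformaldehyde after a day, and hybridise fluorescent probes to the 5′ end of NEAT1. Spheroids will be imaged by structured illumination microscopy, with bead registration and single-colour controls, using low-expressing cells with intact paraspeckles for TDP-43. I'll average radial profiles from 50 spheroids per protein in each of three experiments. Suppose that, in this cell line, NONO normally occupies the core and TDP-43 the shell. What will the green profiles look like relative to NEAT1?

The 5′ end of NEAT1 lies in the paraspeckle shell, so its probe should outline a ring roughly 300 to 400 nm across. Structured illumination, resolving roughly 100 to 130 nm, can distinguish that ring from its centre.

GFP tagging or excess protein could alter packing, but changing layers would require overriding the interactions that position each protein. GFP is only a few nanometres wide and leaves NONO's dimerisation and RNA-binding domains, and TDP-43's recognition of UG-rich RNA, in place. Excess TDP-43 can reduce paraspeckle formation, but selecting low expressers with intact spheroids addresses that. Extra nucleoplasmic background is much likelier than relocation.

Formamide and warming during hybridisation can dim GFP, and fixation can shrink structures slightly. Ordinary RNA hybridisation conditions usually leave usable fluorescence, however, and neither effect should exchange core and shell in crosslinked material.

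GFP-NONO should therefore peak at the centre and decline outward, giving a green core within the NEAT1 ring. GFP-TDP-43 should show a central dip and a peak near the NEAT1 maximum, at a radius of roughly 150 to 200 nm. Individual TDP-43 shells may look patchy, but averaging should produce a ring that overlaps NEAT1.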